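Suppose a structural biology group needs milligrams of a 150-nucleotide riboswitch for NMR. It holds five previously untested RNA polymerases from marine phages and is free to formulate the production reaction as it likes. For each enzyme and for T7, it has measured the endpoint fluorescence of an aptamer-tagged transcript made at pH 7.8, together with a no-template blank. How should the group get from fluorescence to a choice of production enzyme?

Begin with what generates a reading. For enzyme i at reaction pH p, with enzyme amount and time fixed,

F(i,p) = B + Y(i) × a(i,p) × r.

Here B is background, Y is yield at the enzyme's best pH, a is the fraction of that yield retained at p, and r is fluorescence per unit RNA.

First, subtract B and divide by the corresponding T7 signal. In a shared buffer r cancels, leaving

[Y(i)/Y(T7)] × [a(i,p)/a(T7,p)].

Second, examine the unwanted factor on the right. At pH 7.8, T7 is near its optimum. A candidate peaking near 6.5, however, may have a between one-sixth and one-half. It then looks two to six times too weak, however many replicates are run.

Third, choose conditions that bring a near 1. A sharp peak can fall between 6.0 and 7.0, so pH 6.5 itself must be tested before ranking. Run 6.5 in 40 mM MES and 7.5 in HEPES at 37 °C, checking pH with NTPs and magnesium included. Scan weak but active enzymes from 6 to 9 by half units, going further if an endpoint wins. Compare two buffers at one pH to expose effects of the buffer itself.

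Fourth, keep r constant. Aptamer brightness depends on pH, so dilute all products equally into a common neutral dye buffer. It follows that

Y(i)/Y(T7) ≈ max[F(i,p) − B] / max[F(T7,p) − B],

with each maximum taken separately over pH.

Fifth, allow for incomplete transcripts, which may still fluoresce. Make the riboswitch, quantify the purified RNA, and run a denaturing gel. Choose by usable yield, which is total mass times full-length fraction.

The algebra cannot predict which enzymes prefer acid, and the evidence for such preferences is sparse. Only measuring at 6.5 settles it for these five.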